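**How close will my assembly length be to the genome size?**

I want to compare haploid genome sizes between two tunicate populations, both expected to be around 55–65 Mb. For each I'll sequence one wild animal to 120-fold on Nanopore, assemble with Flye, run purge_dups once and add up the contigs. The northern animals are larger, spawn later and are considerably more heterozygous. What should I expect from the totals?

**Best answer**

Adding up pieces works only if each place is represented once. Given two sufficiently different versions of a place, an assembler tends to build both and fragment the sequence around them. A single sweep for redundancy can miss some of the extras.

Your surplus would be allelic contigs, so both totals may run high, probably more so in the north. You could mistake a difference in heterozygosity for a difference in genome size. I can't predict by how much, but duplicated BUSCOs will warn you.

If they persist, go back to the reads. Let LAST and last-split assign them across the whole draft, with the flagged haplotigs present. Set aside the haplotigs' reads and give all the rest to a new Flye run. Repeat, choosing depth cutoffs anew, until purge_dups comes up empty. For each animal, take the round that best reconciles high N50 with low duplication, without assuming that it's the last or the smallest. Compare lengths only after confirming that completeness has held and that the original reads map mostly at full depth.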